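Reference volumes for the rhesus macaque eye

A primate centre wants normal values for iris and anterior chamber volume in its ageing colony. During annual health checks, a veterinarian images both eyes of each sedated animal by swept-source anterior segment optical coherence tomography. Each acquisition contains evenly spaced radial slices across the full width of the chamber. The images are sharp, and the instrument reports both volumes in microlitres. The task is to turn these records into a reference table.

Correct the software's outlines before tabulating anything. Iris pigment weakens the light reaching the root and back surface, and the pupil margin blends into the lens. Automatic outlines therefore tend to leave out iris tissue even in sharp images. Averaging acquisitions does not help, because each omits the same regions.

1. On every slice, extend the iris root to its junction with the ciliary body. Spend the most care here. Expect the root to need editing on most slices, and remember that tissue far from the scan axis contributes the most volume per unit area.
2. Carry the outline inward to the pupil margin and back to the outer border of the posterior pigment epithelium.
3. Move the angle recess to its true apex. Software often places it on the ciliary body, enlarging the chamber.
4. Correct the anterior lens surface.
5. Have a second reader check the tracing.
6. Recompute each volume as V ≈ (π/N) Σ(A × r). Here N is the number of full-width slices, A is the outlined area in a half-slice, and r is the distance from its centroid to the scan axis. Sum over all 2N halves. Working in millimetres gives microlitres.
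7. Revisit any eye whose iris shrinks or whose chamber changes by more than a few percent.

In older human eyes, automatic iris volumes can be about 3-3.5 µL, or 7-10%, too low, whereas chamber volumes are only about 1% too high. These amounts depend on the software and should not be transferred to macaques. If the colony is too large to trace, correct a representative subset, calculate the mean of corrected minus automatic volume, and add that offset to the remaining readings. Label those values as estimates, and note beneath the table that even expert tracing is uncertain at the root.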